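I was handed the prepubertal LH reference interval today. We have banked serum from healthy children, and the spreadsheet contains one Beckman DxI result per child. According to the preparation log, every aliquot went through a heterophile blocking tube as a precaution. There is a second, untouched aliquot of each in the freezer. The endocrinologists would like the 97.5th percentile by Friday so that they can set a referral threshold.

That percentile depends on the highest few values, so I need to know what put them there. With Beckman LH, the tubes could have done it. They leave most sera about where they started but can multiply a substantial minority by anything from two to around forty. My median could look sensible while the upper limit was badly inflated, and children with early puberty might then miss referral.

Could I subtract an average effect? No, the increases are too uneven. Trimming outliers also fails, because a low value that has tripled may still look ordinary.

I will measure the untouched aliquots on the DxI and calculate the percentile from those, which also matches how patients are tested. For each child I will divide treated by untreated and plot the ratio on a log axis. Pairs differing by more than 2.8 times our replicate coefficient of variation will go for Roche testing. A rise that is absent there points to the tube.

The evidence for this effect is limited, so these pairs will also show whether our product causes it.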